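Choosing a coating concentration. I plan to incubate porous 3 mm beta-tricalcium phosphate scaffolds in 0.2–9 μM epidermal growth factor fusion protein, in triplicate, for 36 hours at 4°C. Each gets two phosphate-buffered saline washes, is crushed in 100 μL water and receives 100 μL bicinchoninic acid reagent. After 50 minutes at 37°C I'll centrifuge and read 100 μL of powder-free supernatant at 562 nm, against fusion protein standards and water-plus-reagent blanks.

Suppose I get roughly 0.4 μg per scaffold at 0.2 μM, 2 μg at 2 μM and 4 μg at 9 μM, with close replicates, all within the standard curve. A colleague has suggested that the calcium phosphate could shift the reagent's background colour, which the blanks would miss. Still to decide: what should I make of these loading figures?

The colour depends on reduction of Cu(II) to Cu(I). Calcium and phosphate are not reducing agents, and beta-tricalcium phosphate barely dissolves in the alkaline reagent. Suspended powder could scatter light, but it is spun out before reading. There is therefore little reason to expect much mineral background.

The figures also limit how large it could be. Every tube contains about the same amount of scaffold, so any added colour would be roughly constant across the series. It could not exceed the lowest total reading, equivalent to 0.4 μg. Even in that extreme case, the upper values would become 1.6 and 3.6 μg, leaving their order and approximate ratio intact. A constant offset in either direction cannot produce the rise with coating concentration, so the colleague's suggestion does not affect the choice.

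Loading rises fivefold between 0.2 and 2 μM, then doubles for a further 4.5-fold increase in concentration. That is adsorption with diminishing returns, although no plateau has been reached in the measurements.

I'll take the figures as reasonable estimates of protein retained after washing: about 0.4, 2 and 4 μg per scaffold. Coating at 9 μM gives the highest loading tested, while 2 μM gives half as much for less than a quarter of the protein. I'll use 2 μM as the economical working concentration and 9 μM where maximum loading is the aim.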